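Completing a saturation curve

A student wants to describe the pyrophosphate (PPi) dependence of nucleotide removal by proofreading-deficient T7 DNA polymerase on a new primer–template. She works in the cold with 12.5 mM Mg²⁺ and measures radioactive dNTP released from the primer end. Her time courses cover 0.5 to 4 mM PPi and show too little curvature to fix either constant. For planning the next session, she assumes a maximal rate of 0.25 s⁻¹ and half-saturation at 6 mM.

She needs to reach about 12 mM, twice the expected Kd,app. Two equilibrium arguments would discourage her: Mg-PPi is soluble only to around 5 mM, and so much PPi ties up most of the magnesium.

The first overlooks time. A fresh mixture remains supersaturated for approximately half a minute. From k = kmax[PPi]/(Kd,app + [PPi]), her top rate should be 0.17 s⁻¹, so 20 seconds spans nearly five half-lives. She should verify that PPi cannot bind without metal, include it with enzyme and DNA, and withhold Mg²⁺ until time zero. About 20 µM matching unlabeled dNTP, delivered with the metal, blocks label reincorporation.

The second assumes that metal-dependent chemistry sets the pace. In this enzyme, nucleotide release is far slower, which probably explains why rates can stay hyperbolic. Scaling by metal occupancy can underpredict the top rate about threefold, so she should fit unadjusted rates.

Because support is limited to one buffer and temperature, she should measure when turbidity begins, watch for stalled traces, and try additional Mg²⁺ if early rates decline.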